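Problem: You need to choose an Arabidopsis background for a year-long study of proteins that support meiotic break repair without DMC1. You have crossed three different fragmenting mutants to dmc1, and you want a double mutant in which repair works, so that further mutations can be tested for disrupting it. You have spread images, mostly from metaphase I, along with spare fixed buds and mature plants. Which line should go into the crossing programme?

Most people would pick the line with the most cells showing ten intact univalents. That risks building every cross on a background that never regained repair, since joined sisters can apparently hold broken pieces together until anaphase II.

Qualify the lines first:

1. Confirm that their meiocytes complete both divisions. Earlier arrest rules out this test.
2. Find around 50 anaphase II to early telophase II cells per genotype, over several plants, including wild type and all single mutants. Do not pool these with metaphase II.
3. Rank lines by the per-plant fraction of these cells with fragments. Also count pieces and bridges, because percentages can saturate.
4. Check that seeds per silique approach the dmc1 figure.
5. Verify that breaks are made, since a line without them also looks clean.

Proceed with a line that matches dmc1 after sisters separate. If none does, your crosses can address only a partial improvement. Evidence on how much damage stays hidden is thin, so score each candidate directly and apply no correction factor to the existing images.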